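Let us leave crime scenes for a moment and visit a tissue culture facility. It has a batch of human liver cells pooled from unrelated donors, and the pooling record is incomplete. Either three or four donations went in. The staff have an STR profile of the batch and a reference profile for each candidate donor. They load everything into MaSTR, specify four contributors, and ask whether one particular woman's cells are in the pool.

Most people would read off the "sub-source" Simple LR, but that ignores whether she fits the same component throughout. Specify one donor too many, and it will probably favour inclusion even if she is absent. Instead, multiply across loci with her position fixed, repeat for every position, and take the mean. That is the Overall LR, confusingly labelled "sub-sub-source", and absent donors should score under or near 1. Read it at both counts. Evidence here is sparse, so first try overcounting a documented pool and testing donors you left out.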